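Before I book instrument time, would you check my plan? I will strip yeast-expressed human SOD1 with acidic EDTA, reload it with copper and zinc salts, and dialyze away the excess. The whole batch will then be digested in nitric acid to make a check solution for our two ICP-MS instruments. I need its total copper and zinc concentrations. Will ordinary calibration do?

Calibrating against copper and zinc standards is the usual choice, and it is right here. Reloaded human SOD1 loses most of its free cysteine labeling, which matters when you attribute the intact protein's behavior, such as resistance to aggregation, to its metals. Your entire batch will be digested, and its former thiol state cannot change the elemental totals in that digest. You need no thiol assay or second stripping. Run acid-matched standards, an internal standard, a digestion blank and a spike recovery, then report both concentrations.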